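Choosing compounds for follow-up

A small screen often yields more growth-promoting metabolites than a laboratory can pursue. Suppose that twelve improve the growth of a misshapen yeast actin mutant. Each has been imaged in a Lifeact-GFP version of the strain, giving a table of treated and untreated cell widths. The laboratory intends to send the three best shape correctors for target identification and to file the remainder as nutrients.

Before ranking anything, measure calcofluor-stained mutant and wild-type cells with and without the reporter, both treated and untreated. Lifeact can itself partly normalize shape, so the existing table could bury the best candidates. Evidence for this is limited to one mutant, making your own comparison essential. Calculate rescue as untreated minus treated width, and rank by untagged values if the reporter changes baseline or response. Before calling a compound a nutrient, delete an enzyme that degrades it and repeat the imaging and dose series, including untreated controls. Stronger rescue suggests that the intact molecule acts, whereas a higher required dose implicates breakdown products.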